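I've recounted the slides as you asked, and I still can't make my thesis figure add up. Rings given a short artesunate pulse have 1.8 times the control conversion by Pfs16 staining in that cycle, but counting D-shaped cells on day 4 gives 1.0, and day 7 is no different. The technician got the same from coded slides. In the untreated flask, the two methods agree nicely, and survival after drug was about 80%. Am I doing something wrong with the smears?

Your smears are very unlikely to be the problem, since coded counts match and both methods agree without drug. You can stop recounting.

My best bet is that Pfs16 overestimates conversion after artesunate. Its active metabolite, DHA, can raise Pfs16 positivity in the cycle when rings are treated, possibly by switching on some gametocyte genes without sexual development. Treated rings also stall, so even a single nucleus doesn't prove a positive cell is a gametocyte. Meanwhile, controls may reinvade, diluting their percentage. The other possibility is that extra cells begin sexual development but die before becoming D-shaped. Killing 20% could only enrich positives 1.25-fold, and day 7 argues against slow gametocytes.

If you want the cause, look at the stained images for small, faint positives after drug and fresh rings in the control. Then run one experiment with heparin at 20 U/mL to block reinvasion, staining for Pfs16 and DNA at 48, 72 and 96 h, ideally with an independent early reporter such as gexp02. Pfg27 staining is an alternative, though it cannot prove development either. Express everything per starting ring. An excess that fades as late schizonts appear suggests delay, whereas double-positive cells that shrink and vanish suggest dying gametocytes. A separate choline depletion control, scored after reinvasion, would show that you can detect real induction.

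For the thesis, plot both measurements side by side with confidence intervals, labelling the first "Pfs16-positive parasites" and basing conversion on the day 4 counts. You can already write that artesunate on rings increased the early Pfs16-positive fraction without a detectable increase in gametocyte yield from that cycle.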